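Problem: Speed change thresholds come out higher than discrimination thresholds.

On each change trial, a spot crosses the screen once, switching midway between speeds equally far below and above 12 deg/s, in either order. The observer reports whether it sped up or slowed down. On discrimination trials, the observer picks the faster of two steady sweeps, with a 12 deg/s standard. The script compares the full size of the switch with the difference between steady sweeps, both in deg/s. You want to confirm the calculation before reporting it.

Each change trial contains just one sweep. The observer is judging the speed after the switch against the speed before it, and those differ by the full amount that the script records.

Full-step scoring does cause trouble in two-interval designs where a step from V − d to V + d is paired with a constant interval at V. There, observers can compare the intervals' final speeds, which differ by only d, and reporting 2d makes ordinary sensitivity look up to twice as poor. Your change trials have no constant comparison interval, so that reason for halving the threshold is absent.

Keep the script's scoring. Fit accuracy against the full switch in the change task and against test minus standard in the discrimination task. Read both curves at the same accuracy, calculate each observer's ratio of thresholds, and give a confidence interval for the group. If it lies above 1, report that observers needed a larger speed difference within a sweep than between sweeps under these conditions.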